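In formic-acid-treated paraffin sections of APP knock-in mouse brain, the fixative changes how plaques look by immunofluorescence. In NL-G-F mice, whose Aβ carries the Arctic mutation, tissue fixed in 4% paraformaldehyde (PFA) shows a diffuse halo of Aβ38 and N-terminal Aβ staining around plaque cores. Bouin's or Davidson's fluid gives compact plaques. In NL-F mice, which make wild-type Aβ, plaque Aβ38 is undetectable after PFA but visible after Bouin's, though this rests on very little. Aβ42 marks plaques either way, so staining it alone hides the difference. With PFA alone, you would not see that a halo or missing signal depends on the fixative.

**Why it happens**

The cause is unknown. PFA may hold Aβ too weakly, letting it spread or wash out during processing. Alternatively, the halo may be real, loosely aggregated Aβ that the acidic fixatives extract, compact or mask. A crisper plaque is therefore not necessarily a more faithful one. Replacing formic acid with citrate autoclaving does not remove the Aβ38 halo.

**What to do**

For compact outlines in NL-G-F mice, use Bouin's or Davidson's rather than PFA. To detect Aβ38 in NL-F mice, choose Bouin's, since Davidson's is not established there. Before interpreting shape or absent staining, compare fixatives within the same animals:

1. Perfuse with saline or PBS. Immerse one hemisphere in 4% PFA and the other in Bouin's. One day of fixation works. Bouin's contains picric acid, which is explosive when dry.
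2. Dehydrate and embed both alike. Sections of 6 µm work.
3. Retrieve dewaxed sections with formic acid, for which 98% for four minutes works. Do not substitute citrate autoclaving, which in NL-G-F tissue leaves Aβ42 faint after PFA and undetectable after Bouin's.
4. Stain for N-terminal Aβ, and double-label Aβ38 and Aβ42. Compare plaque edges and Aβ38 signal under identical imaging settings.

**Limits**

The difference holds for immersion-fixed tissue from NL-G-F mice at 4 and 10 months, and from NL-F mice at 12 months. Whether it extends to human tissue, other mouse models or frozen sections is not established, so check there too. In particular, do not count on human Aβ38 staining being independent of fixative.

**The decision**

If the hemispheres agree across animals, keep your protocol. If they differ, report the feature as fixative-dependent, compare groups only within one fixative, and seek independent evidence before calling either appearance native. If you have only PFA tissue, do not conclude from it alone that plaques are naturally diffuse or lack Aβ38.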